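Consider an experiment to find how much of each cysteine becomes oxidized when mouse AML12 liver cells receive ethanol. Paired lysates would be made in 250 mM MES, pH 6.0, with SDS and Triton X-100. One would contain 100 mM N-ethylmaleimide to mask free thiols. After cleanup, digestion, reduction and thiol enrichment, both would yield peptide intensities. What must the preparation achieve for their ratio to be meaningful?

For protein amount P and oxidized fraction f, the masked signal is proportional to aPf and the unmasked signal to bP, where a and b are recoveries. Their ratio, fa/b, estimates f when recoveries match, so both lysates need good capture and identical handling.

SP3 carboxylate magnetic beads capture mouse protein efficiently from this buffer, with or without N-ethylmaleimide. Neutralizing first is therefore superfluous. Leave both lysates at pH 6.0, and give each 200 µg in 200 µl the same 2 mg of beads and 400 µl of absolute ethanol.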